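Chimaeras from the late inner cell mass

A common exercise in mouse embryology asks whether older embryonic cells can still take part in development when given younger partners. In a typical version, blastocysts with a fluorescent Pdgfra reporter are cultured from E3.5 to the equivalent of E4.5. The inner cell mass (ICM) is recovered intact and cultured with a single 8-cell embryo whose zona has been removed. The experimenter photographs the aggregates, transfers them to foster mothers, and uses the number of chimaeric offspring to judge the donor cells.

The outcome depends chiefly on which donor surface meets the host. By this stage, primitive endoderm (PE) forms an epithelium over one side of the epiblast, and the ICM has lost the ability to produce trophectoderm. The host can engulf PE that it touches directly. PE on the far side remains exposed and leaves a gap in the trophectoderm. Because the defective blastocyst can still implant, chance pairing looks satisfactory until pregnancies fail.

The rule is therefore to place PE against the blastomeres and epiblast away from them. Identify the PE by reporter fluorescence, and orient any ICM in which it has sorted into a layer. Make the turn before contact, in M2 containing phytohaemagglutinin at 300 µg/ml, then gently bring the partners together. Rinse in M2 and inspect the orientation again in KSOM under oil. Allow about 24 hours before oviduct transfer to day-one pseudopregnant recipients.

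The rule has not been widely tested. Verify it in a sample cultured for 48 hours, in which CDX2-positive cells should surround the whole donor and no reporter-positive cells should lie outside.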